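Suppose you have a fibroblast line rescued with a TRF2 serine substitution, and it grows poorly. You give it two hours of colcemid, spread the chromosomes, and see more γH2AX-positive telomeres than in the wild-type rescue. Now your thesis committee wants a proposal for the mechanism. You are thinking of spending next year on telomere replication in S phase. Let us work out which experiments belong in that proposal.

Ask yourselves why S phase came to mind. You assumed those foci predate mitosis, because arrested cells usually take about four hours to uncap their telomeres. But TRF2 helps set that clock, and you have just mutated it. One substitution can apparently make the clock run fast enough to account for every extra focus you saw.

So your first experiment is to fix untreated cells and count damaged telomeres in interphase nuclei. Do it for every allele you own. Make sure knockdown alone drives the count up and wild-type protein brings it down. Then take mutant minus wild-type rescue, comparing nuclei with nuclei and spreads with spreads, at both two and twenty-four hours.

If the nuclei show extra damage, some metaphase foci may be inherited, and replication is a fair candidate. If the nuclei look normal, your two-hour excess points to accelerated mitotic deprotection, and your year belongs to mitosis. Remember that we infer this timing from fixed cells. To check for a short defect just before entry, score G2 nuclei and try briefer arrests.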